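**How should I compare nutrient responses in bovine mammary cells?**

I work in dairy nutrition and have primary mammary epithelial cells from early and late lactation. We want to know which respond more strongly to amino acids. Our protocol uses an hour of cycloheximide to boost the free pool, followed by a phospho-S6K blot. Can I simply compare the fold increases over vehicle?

Those fold increases could reflect differences in protein turnover as well as nutrient sensing. While translation is stopped, cells keep degrading proteins that they cannot replace. One is NPRL2, a component of GATOR1, the complex that turns mTORC1 down during amino acid shortage. The culture that loses it faster might look more responsive.

An hour is long on this scale, as the half-life of tagged, overexpressed human NPRL2 is around a quarter of an hour. That estimate may not carry over to native bovine protein, and the link to mTORC1 activation is only correlational. Fortunately, you can avoid the issue by feeding the amino acids yourself.

1. Incubate both cultures without amino acids for 50 minutes. If they need serum, use dialyzed serum.
2. Bring half the wells back to normal medium concentrations with a prewarmed, pH-neutral mix containing glutamine. Mock-treat the rest, and match serum and glucose throughout.
3. Lyse everything after 10 minutes.
4. Divide phospho-T389 by total S6K, and compare the refeeding response between lactation stages.

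Should your project require cycloheximide, test each culture as follows.

1. Harvest drug and vehicle wells at 0, 5, 10, 15 and 30 minutes.
2. Assay intracellular amino acids, S6K phosphorylation and NPRL2. It is hard to detect, so verify your antibody on NPRL2-depleted bovine cells. Don't substitute NPRL3, which stays stable.
3. Regress the natural log of loading-normalized NPRL2 on time, and divide −0.693 by the slope to get its half-life.
4. Look for a period when amino acids and phosphorylation are up but NPRL2 has not yet dropped.

Even in such a period, other short-lived inhibitors such as REDD1 may play a part. If there is no such period, you can say only how the cultures respond to blocked translation.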